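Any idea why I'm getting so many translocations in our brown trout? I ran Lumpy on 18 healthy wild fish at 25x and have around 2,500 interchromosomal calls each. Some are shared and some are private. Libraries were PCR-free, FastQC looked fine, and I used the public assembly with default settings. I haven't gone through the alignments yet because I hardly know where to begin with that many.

Most are probably mapping artefacts. Salmonids retain very similar regions from a whole-genome duplication and are rich in repeats, so misplaced reads look like translocations to Lumpy. Thousands of raw calls are unsurprising, even with good libraries.

Start by plotting each call's two ends against each other, genome-wide, and overlaying the repeat annotation.

- Calls concentrated between particular chromosome pairs suggest duplicated regions. Require mapping quality of at least 30 at both ends, and drop calls whose flanks align to each other.
- One site with many partners suggests a transposon. Some will be real insertions that vary among fish, best analysed with an insertion caller.
- Calls in nearly all 18 suggest assembly errors or peculiarities of the reference fish, so set those aside.

I would rerun through smoove, excluding unplaced scaffolds, gaps and regions above roughly twice the median depth, then genotype all fish together. Keep calls with at least five supporting reads, including both split and paired evidence, and count each pair of BND records once.

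Then inspect about 20 survivors in IGV, and confirm any that matter by PCR or long reads. Check each end separately, because reads from sequence missing in the assembly can clip sharply on a short matching repeat at an intact site. If translocations aren't your question, it is reasonable to drop the interchromosomal calls and move on.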